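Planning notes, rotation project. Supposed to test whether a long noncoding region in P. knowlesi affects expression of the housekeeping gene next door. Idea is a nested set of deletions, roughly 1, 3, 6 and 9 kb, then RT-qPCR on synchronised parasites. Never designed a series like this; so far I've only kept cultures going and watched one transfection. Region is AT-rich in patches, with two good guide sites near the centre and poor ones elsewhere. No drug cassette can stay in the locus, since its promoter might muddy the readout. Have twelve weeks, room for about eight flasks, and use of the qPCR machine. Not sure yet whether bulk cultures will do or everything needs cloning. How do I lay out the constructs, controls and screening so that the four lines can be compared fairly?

I'll use the same central guide for all four deletions, with marker-free donors, and compare clones. Larger deletions put the arms further from the cut and will probably edit somewhat less efficiently, so bulk cultures would confound deletion size with leftover wild type.

Each donor will join two arms of 800 to 1,000 bp, each within 5 kb of the cut. Long arms make up for much of that distance, and unrepaired parasites generally die, so one guide should serve even for 9 kb. Every deletion must remove the guide site and spare the neighbour's UTRs and, if possible, its core promoter. I can shift endpoints to avoid the worst AT patches, and extend at 62 to 65°C for stubborn PCRs. The second guide is my backup.

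Weeks 1 to 3 are for constructs and qPCR primer validation. In week 4, with help, I'll transfect about 20 µg of Cas9/guide plasmid plus several micrograms of donor. Eight flasks cover the four deletions, repeats of the two largest, a guide-free control and the parent. For the usual hDHFR/yFCU plasmid, I'll give 100 nM pyrimethamine for five days starting the next day, then clear the plasmid with a week of 1 µM 5-fluorocytosine after recovery. The largest deletions may take two to three weeks to recover.

Around week 6 or 7, I'll screen for the deletion junction using primers outside the arms, check separately for wild type, and freeze stocks. Weeks 7 to 9 are for cloning in plates at about 0.3 parasites per well. Roughly half may be edited even at 9 kb, so 8 to 12 clones per line should do. That could vary by locus or fall if the deletion slows growth, so I'll first estimate the fraction by qPCR for the deleted sequence against an untouched gene. At 10% edited, I need roughly 30 clones to expect three positives. I'll keep two sequenced clones per deletion, free of wild type, plus two control clones.

That leaves weeks 10 to 12 for three independently synchronised harvests, in six-well plates to save flasks, with controls in every batch. Stage differences could mimic an effect, so I'll use a two-hour invasion window, matched harvest times, smears, two reference genes and no-RT controls.

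Timing is tight. If the 9 kb line lags, I'll finish the other three, and treat any bulk measurements as preliminary.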